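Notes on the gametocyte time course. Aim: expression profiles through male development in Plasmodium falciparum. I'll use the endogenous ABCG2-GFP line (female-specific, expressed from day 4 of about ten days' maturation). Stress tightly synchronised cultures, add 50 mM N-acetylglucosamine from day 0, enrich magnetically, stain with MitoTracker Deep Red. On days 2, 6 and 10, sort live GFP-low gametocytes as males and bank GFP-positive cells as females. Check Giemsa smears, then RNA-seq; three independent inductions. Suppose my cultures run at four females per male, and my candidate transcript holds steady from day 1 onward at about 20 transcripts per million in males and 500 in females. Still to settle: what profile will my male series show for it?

Let's follow the female cells, since they carry most of this transcript. They contain it from day 1, but do not turn green until day 4. Magnetic enrichment and MitoTracker staining retain both sexes, so on day 2 essentially every live gametocyte reaches the GFP-low gate. Our male tube then holds four females for each male, and the female tube is almost empty. Giemsa will not warn us, because the sexes cannot be reliably distinguished that early.

Assuming similar mRNA content per cell, we get 0.8 × 500 plus 0.2 × 20, or about 404 transcripts per million. Females supply about 99% of that signal. Could anything else in the tube change the picture? N-acetylglucosamine does not clear asexual parasites instantly, so survivors could dilute the day 2 value if they lack the transcript. They would need to supply about 95% of the mRNA to bring it down to 20, which is unlikely in a usable preparation.

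By days 6 and 10, females should be fluorescent and leave through the other gate, taking their transcript with them. Some dim females may remain, especially on day 6. Each 1% of female carryover adds about 5 transcripts per million, so 5% would give us 44. That could raise the later points, but would not erase the drop.

Our male series will therefore read roughly 400 on day 2, then about 20 or somewhat above on days 6 and 10. It will look like up to twentyfold repression during male development, although expression in males never changes, and all three inductions will reproduce it. We should label day 2 as mixed-sex and start the male series at day 6, checking purity with female transcripts such as Pfs25. For a true early male value, we need an earlier validated sex marker or single-cell RNA-seq.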